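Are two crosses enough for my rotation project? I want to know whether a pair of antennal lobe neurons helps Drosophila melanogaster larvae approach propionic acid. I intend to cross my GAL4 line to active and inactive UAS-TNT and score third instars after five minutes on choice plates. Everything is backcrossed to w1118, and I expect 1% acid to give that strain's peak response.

You need four, so also cross each TNT line to w1118. At that concentration, controls can respond poorly despite backcrossing, mimicking successful silencing. The active line may do this unaided, or leftover background or batch variation may be responsible.

First compare your three controls with w1118, and keep 1% if they match. Otherwise your best bet is more acid: take the lowest concentration that clearly draws all three (5% is usable). Then test the four genotypes side by side. Credit your neurons only if ANOVA and post-hoc tests put silenced larvae below both GAL4 with inactive TNT and active TNT alone.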